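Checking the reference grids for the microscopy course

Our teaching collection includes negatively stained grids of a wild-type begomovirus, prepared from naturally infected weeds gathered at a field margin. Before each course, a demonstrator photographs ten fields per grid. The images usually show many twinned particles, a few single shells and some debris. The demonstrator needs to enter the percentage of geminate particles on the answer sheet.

1. Confirm the source on the label. Separately expressed coat protein with full-length DNA can form unfused pairs of shells, and in such samples only pairs with a straight, full-width junction count as geminate. These grids come from natural infection, which gives almost entirely true geminates, so that extra sorting is unnecessary.

2. Tally twinned particles as geminate and lone shells as single, using all ten fields to even out patchy spreading.

3. Enter 100 × twinned/(twinned + single), leaving out debris because it cannot be assigned to either class.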